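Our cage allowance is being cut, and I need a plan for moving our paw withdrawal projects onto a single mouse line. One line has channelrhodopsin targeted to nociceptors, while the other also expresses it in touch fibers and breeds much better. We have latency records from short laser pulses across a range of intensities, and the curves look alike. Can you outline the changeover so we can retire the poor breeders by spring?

Before retiring anything, test both lines with slowly rising light. Your records show agreement only under abrupt stimulation, which synchronizes afferents and can conceal large differences.

Mount the source, fix the spot, and program I(t) = Imax × t/T with T = 15 s. Pick a common Imax at which the faster line lifts its paw in roughly 1–2 s. Give every mouse at least seven ramps, counterbalanced with pulses and at least two minutes apart, switching off at withdrawal. Count failures to respond and censor them at 15 s.

Calculate a median latency and a coefficient of variation (SD/mean) for each mouse, then compare lines using mice as the replicates. A line whose individuals are sometimes prompt and sometimes very late is a poor substitute for a consistent one, even when medians agree. Verify that late responders stayed in the beam, and run opsin-negative animals through the full ramp to exclude heating.

Support for this approach is still thin, and your lines may agree under both waveforms. If so, switch over for those stimuli. Otherwise, keep the nociceptor line for projects built on it.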